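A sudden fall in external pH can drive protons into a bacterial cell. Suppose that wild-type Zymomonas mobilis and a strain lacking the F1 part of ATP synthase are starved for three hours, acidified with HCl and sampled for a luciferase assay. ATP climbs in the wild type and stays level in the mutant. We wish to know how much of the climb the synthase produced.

Subtracting the mutant would be premature, because a starved F1 deletion can also lose substrate-level ATP production. A metabolically competent FO deletion, meanwhile, can still respond to acid. Run both deletions beside wild type, splitting each starved batch into acid, mock and 5 mM glucose treatments. Glucose yields ATP without the synthase, so only a mutant responding normally to it qualifies as background. Subtract that mutant's mock-corrected acid rise from the wild type's, per biomass, for a provisional estimate, and report its residual rise as unexplained. If neither qualifies, leave the share unquantified.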